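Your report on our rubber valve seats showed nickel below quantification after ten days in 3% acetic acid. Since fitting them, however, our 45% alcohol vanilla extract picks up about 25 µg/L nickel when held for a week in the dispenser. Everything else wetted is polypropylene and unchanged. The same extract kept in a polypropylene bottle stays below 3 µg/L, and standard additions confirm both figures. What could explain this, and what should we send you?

The seats are still the likeliest source. Acetic acid is not reliably the worst case for rubber, and some compounds release nickel into aqueous alcohol while giving nothing quantifiable in acid. Alcohol may extract metal bound in organic additives, though that mechanism is unproven. Our result therefore covers only acidic, aqueous foods, and your bottle control and standard additions make a measurement error unlikely.

There are three explanations worth considering, in this order:

- The rubber contains an organic nickel additive, such as the antiozonant nickel dibutyldithiocarbamate. The remedy is a compound made without it, since washing won't remove the supply inside the rubber.
- The extract is mobilising nickel from a filler or pigment, through swelling and complexation. This also calls for a different compound.
- The fitted seats carry surface contamination from tooling or installation. Cleaning should cure that, and release should fall sharply with successive fills.

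Please send us:

- About ten unused seats, ideally from the fitted lot, and two or three used ones, bagged separately and unwashed.
- About 500 mL of extract that has never been in the dispenser, plus 100 mL each of the week-old dispenser sample and its bottle control, all in clean polypropylene.
- Our report number, the lot numbers tested and fitted, any supplier declaration, and the number of seats, fill volume and holding temperature.

We would measure total nickel by digestion first, as the quickest clue. Hundreds of mg/kg or more would suggest a deliberate additive. We would then soak seats in your extract, 50% ethanol and 3% acetic acid side by side, with blanks, for three successive ten-day periods at 40 °C. We would measure lead too, since acid can also understate it. Continued nickel release into both alcoholic liquids would support the additive, while release into vanilla alone would suggest complexation. If unused seats release nothing, check whether liquid is getting past a seat to a spring or other metal part.

Meanwhile, hold the affected extract, avoid storing product in the dispenser and ask the supplier specifically about nickel antidegradants. PTFE or platinum-cured silicone seats declared suitable for alcoholic foods are sensible replacements. Have any replacement rubber tested in both simulants, judging each element by its higher result.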